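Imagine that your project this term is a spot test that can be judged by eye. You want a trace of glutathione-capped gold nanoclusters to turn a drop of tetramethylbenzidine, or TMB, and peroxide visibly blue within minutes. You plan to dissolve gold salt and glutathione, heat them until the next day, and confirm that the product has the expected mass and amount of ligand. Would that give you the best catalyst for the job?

Two preparations of these clusters can agree closely in mass and ligand content and still differ about thirtyfold in how fast they oxidise TMB. Yours would be the slow one. Those ingredients give a solution near pH 2, whereas the best growth pH between 2 and 10 is 10. We don't yet know why.

So write this down. To 100 microlitres of 20 millimolar chloroauric acid, add 736 microlitres of water, 150 of 20 millimolar glutathione, and 14 of one molar sodium hydroxide. Underline the hydroxide. Only then do you heat, for 24 hours at 70 degrees Celsius and 500 rpm. Afterwards, wash the clusters into Dulbecco's phosphate-buffered saline and filter them.

Now, should the test drop be alkaline too? No. You choose one pH for making the catalyst and another for using it, and even a neutral drop reduces its activity. A drop at pH 3 with one molar peroxide works well. For your spot test, make the clusters in base and develop the colour in acid.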